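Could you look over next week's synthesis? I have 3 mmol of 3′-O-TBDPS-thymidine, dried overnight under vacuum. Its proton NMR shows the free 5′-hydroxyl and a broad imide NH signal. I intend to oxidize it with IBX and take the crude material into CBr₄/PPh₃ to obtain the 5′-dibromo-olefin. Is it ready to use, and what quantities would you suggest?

It is ready to use. An unprotected base causes trouble in this sequence with 2′-O-methyluridine and 2′-fluorouridine, which can give mainly a polar dead end, possibly because their sugar shape lets uracil reach the aldehyde. Those compounds are benzoylated at N3 before the 5′-hydroxyl is freed. Yours is thymidine, which has no 2′-substituent and reacts satisfactorily with its NH free, so extra protection would only cost material.

Heat your alcohol with 7.5 mmol of IBX in acetonitrile for two hours in an 85 °C bath, behind a shield. Chill the mixture, filter it and coevaporate with dry acetonitrile.

Meanwhile, stir 6 mmol of CBr₄ with 12 mmol of PPh₃ in dichloromethane at 0 °C for 30 minutes. Add the crude aldehyde dropwise and allow two hours at room temperature. After an aqueous workup, precipitate the phosphine oxide in cold ether and run a column in hexane and ethyl acetate. Confirm the product by its vinyl doublet and its 1:2:1 isotope cluster.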